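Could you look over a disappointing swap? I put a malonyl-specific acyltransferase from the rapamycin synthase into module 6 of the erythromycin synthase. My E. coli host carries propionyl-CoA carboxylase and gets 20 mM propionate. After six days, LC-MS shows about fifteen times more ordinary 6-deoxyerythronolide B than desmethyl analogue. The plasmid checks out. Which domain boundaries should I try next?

Keep your boundaries for now. Your feed makes methylmalonyl-CoA plentiful, but E. coli has little malonyl-CoA to spare, so a working swap could give exactly this result. Add the malonate importer MatC and the ligase MatB, then supply 20 mM neutralized malonate alongside your propionate at induction. Run controls omitting the genes, the malonate and both. Look for more desmethyl product in absolute terms, and assess the swap under full supplementation. Domains vary, but the ratio can swing over a hundredfold. If yours stays put, verify that malonyl-CoA increased before recloning.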